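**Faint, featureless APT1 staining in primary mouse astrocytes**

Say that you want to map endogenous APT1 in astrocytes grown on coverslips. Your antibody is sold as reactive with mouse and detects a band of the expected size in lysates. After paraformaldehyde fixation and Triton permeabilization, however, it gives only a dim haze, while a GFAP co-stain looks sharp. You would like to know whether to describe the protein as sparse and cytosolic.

A haze like this can come from dispersed protein, or from background when the antibody fails to detect its target. In fixed human cell lines, ordinary staining can miss APT1 that SDS and heat reveal as mainly mitochondrial. Labs report differing results, and the effect is not established in primary cells, so test it in your astrocytes.

**Test.** Fix and quench control and APT1-depleted cultures. Process some of each with Triton as before. On the others, try 30 minutes in retrieval buffer (5% SDS, 10 mM Tris base, 1 mM EDTA, pH 9.0), then 5 minutes at 95°C with the coverslips fully covered. Wash three times, block overnight and stain, adding a mitochondrial antibody from another host species. Do not aim for a Golgi and plasma membrane pattern, which mCitrine tagging can cause.

**Action.** If depletion changes neither stain, verify expression and depletion by blot and try a different antibody. If it removes two different patterns, fractionate. Otherwise, stay with Triton if its signal disappears, or move to retrieval if only that signal does, and describe the location from that stain.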